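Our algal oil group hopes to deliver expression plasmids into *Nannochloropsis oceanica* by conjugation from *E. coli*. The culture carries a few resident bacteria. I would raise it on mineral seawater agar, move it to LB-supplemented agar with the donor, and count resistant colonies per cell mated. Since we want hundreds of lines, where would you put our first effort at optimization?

Compare four days of growth with and without 5% LB before mating. That supplement more than doubles both harvest and colonies per cell in the antibiotic-maintained diatom *Phaeodactylum tricornutum* CCMP 632. Your alga may differ, but a similar response would make mineral plates cost you most of your clones.

Use three plates per medium, count the algae, and check microscopically for bacteria. Mate at matched densities on LB agar with a single donor preparation; a donor-free control should yield nothing. Reject LB if it causes overgrowth or fewer colonies. Failing that, keep it whenever cells or colonies increase.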